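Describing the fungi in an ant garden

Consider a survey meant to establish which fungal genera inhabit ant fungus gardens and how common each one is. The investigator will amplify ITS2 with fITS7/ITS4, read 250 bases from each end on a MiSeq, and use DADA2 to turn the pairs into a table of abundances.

A hurried analysis can report the commonest genus as absent and exaggerate the rest. Reads from Trichoderma and Meyerozyma lose quality suddenly partway along, and their bad ends make the pairs fail filtering or merging.

Remove those ends first by running Trimmomatic on every sample's raw pairs, in paired-end mode with SLIDINGWINDOW:5:20. Only then remove primers, filter without fixed-length truncation, denoise and merge. About four fifths of Trichoderma pairs will merge, compared with almost none otherwise. Always trim in this way before calling a genus rare or absent.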